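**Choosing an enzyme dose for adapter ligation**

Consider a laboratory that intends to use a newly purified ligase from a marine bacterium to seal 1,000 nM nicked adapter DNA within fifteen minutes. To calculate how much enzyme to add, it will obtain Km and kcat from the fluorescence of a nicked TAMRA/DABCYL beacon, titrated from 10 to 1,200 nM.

The calculated dose depends on which rates are fitted. At roughly 300 nM and above, beacon signals can lag and rates decline although unlabelled DNA ligates uninhibited. Including those rates understates kcat and inflates the dose.

Check any lag or downturn by urea gel, measuring early product (fraction ligated × concentration) from quencher-free substrate. If gel rates also decline, consider inhibition. If they hold, first try a Michaelis–Menten fit below the affected concentrations, by default about 10–225 nM. Estimate the dose from these apparent constants, or from gel time courses when Km nears the cutoff.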